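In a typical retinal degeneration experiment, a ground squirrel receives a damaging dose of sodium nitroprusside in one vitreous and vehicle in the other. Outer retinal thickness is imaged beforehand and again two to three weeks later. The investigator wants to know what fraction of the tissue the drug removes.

Nitroprusside can injure both eyes. With equal starting thicknesses and fractional losses t (treated) and c (opposite), the retinas retain 1 − t and 1 − c. Comparing them gives 1 − (1 − t)/(1 − c), which understates t whenever c is positive and vanishes when the losses match.

Therefore, obtain each eye's loss directly as 1 − final/baseline thickness. Subtract the mean loss in separate animals given only vehicle. Do this for treated and opposite eyes, reporting both as outcomes. Evidence on the size of c is thin, so always measure it.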